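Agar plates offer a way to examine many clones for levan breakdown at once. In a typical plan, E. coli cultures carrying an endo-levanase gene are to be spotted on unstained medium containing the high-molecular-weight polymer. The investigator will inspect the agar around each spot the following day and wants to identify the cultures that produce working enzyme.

An active endo-levanase can leave levan agar either turbid or clear. With BT1760 on roughly 5 MDa levan, expressing BL21(DE3) cells can form wide cloudy halos, whereas concentrated purified enzyme produces a clear centre with a cloudy margin. A search for clearing alone can therefore miss active clones. In other systems, check both appearances before relying on them.

Retain clones with either type of zone, and compare melted plugs by thin-layer chromatography with distant agar and an empty-vector control. Conclude that endo-cleavage has occurred when only the zone gives an oligosaccharide ladder.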